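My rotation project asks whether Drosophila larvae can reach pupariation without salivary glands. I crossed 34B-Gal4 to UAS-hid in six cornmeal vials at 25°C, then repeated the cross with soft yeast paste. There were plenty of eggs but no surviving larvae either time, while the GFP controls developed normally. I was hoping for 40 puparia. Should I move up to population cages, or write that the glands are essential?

Change the driver before doing either. Total lethality is expected when hid is driven by 34B, and AB1, C147 and T155 are no better. They probably kill vital cells outside the glands, so your result cannot establish that the glands are essential.

Get an hsp70-Gal4 line derived from GawB and leave out the heat shock. It is constitutively expressed in larval glands, possibly through a cryptic enhancer in the vector, and animals ablated this way can pupariate.

Set up two crosses, one to UAS-nuclear-GFP and one to UAS-hid plus that reporter. The first should show fluorescence only in the glands across all instars. The second should give living larvae with no detectable glands. Stray green nuclei warn of unwanted induction.

Your 25°C incubator is right, but watch warm microscope stages, since the animals must stay under 30°C. Continue with yeast paste, freshly made from roughly equal amounts of dry yeast and water and kept moist.

There is no established survival rate, so measure yours in a small batch. Then start at least 40/p hatchlings, with p the lower confidence limit for the fraction pupariating.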